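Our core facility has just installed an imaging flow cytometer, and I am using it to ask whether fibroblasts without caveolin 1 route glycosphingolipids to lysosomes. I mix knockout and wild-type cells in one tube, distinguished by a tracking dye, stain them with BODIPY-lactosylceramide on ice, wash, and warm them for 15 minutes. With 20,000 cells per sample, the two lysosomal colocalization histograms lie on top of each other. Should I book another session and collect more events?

Extra events are unlikely to help, because this defect develops under lengthy lipid overload. During brief uptake, quicker pathways probably conceal the small caveolar share. Culture both lines in 5 µM albumin-complexed probe for 3 hours at 37 °C, rinse, and give them 1 hour without it before harvesting. Then look for greater lysosomal colocalization and retained fluorescence in knockouts. Bring a 15-minute tube as well, where the histograms should still coincide. Not every laboratory sees this effect, so confirm any separation with independent clones or restored caveolin 1.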